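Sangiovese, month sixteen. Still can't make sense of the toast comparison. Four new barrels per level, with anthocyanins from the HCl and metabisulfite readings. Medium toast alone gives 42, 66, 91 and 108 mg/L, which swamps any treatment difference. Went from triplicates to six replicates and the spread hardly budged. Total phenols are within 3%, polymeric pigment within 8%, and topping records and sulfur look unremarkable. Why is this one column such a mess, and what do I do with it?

My best bet is that the assay magnifies modest barrel differences. Assuming the Somers formula, 20 × (acid A520 minus 5/3 of bisulfite A520), much of the pigment is polymerized by month sixteen, so I'm taking a small difference between two large numbers. My coefficient of variation of 38% is plausible for this assay in matched new barrels, even with uniform phenols. Six replicates only average down reading noise. Uneven oxygen entry may contribute, but that is uncertain.

At a hundredfold dilution, my whole range is about 0.03 absorbance in the acid reading, so haze or a blank offset is worth excluding. I'll resample the 42 and 108 barrels twice each, centrifuge, and read in random order after three hours in acid, using a twentyfold dilution and checking 700 nm for haze. If the gap closes, I'll rerun the set that way.

If it holds, I'll run HPLC or the pH-differential assay alongside it on the same four barrel samples. Either may scatter much less, though it's unclear why. If one does, I'll use it for every toast level.

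Otherwise I'll go back to duplicates, plot every barrel, and report medium toast as 77 mg/L with a standard deviation of 29 (n = 4) and a 95% confidence interval of ±46. That makes anthocyanins inconclusive for toast, so I'll lean on polymeric pigment and total phenols. Next time I'll sample earlier and choose the assay before adding barrels, since at this spread a mean within ±15% takes about 27 per level, and detecting a 15% toast difference about 100.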